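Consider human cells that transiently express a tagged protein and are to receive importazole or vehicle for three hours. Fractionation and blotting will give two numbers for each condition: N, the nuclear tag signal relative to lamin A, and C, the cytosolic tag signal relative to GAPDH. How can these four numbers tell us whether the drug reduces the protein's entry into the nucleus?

Each band reflects both abundance and location. With total tagged protein T and nuclear share f, we have N = aTf and C = bT(1 − f), where a and b are detection constants.

Let treatment multiply the total by k and change the share to g. Then N_drug/N_vehicle = kg/f, and C_drug/C_vehicle = k(1 − g)/(1 − f).

Reading the nuclear band alone assumes k = 1. Yet importazole can weaken both bands in such cells, for unknown reasons. Dividing the two expressions eliminates k:

R = (N_drug/N_vehicle)/(C_drug/C_vehicle) = [g/(1 − g)]/[f/(1 − f)].

Uniform loss therefore gives R = 1, and a smaller nuclear share gives R < 1. Loss specific to one compartment also moves R, and nuclear signal near background makes it unreliable.

Accordingly, run a non-nuclear protein with the same tag to reveal background and general decline. Measure k for both in whole lysate, since results differ between labs and the proteins may respond differently. If your total rises or diverges, normalize to it and confirm by imaging. If both fall similarly, conclude that import is impaired only when R stays below one across repeats and the control has no similar nuclear loss.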